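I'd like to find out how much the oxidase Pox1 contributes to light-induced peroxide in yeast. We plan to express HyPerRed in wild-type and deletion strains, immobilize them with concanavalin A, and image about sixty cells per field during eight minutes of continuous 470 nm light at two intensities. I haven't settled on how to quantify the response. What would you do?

Start from the fact that your sensor receives the same treatment as your cells. If a treatment changes a label's ability to shine, brightness stops being a fair measure of anything else. Materials chemists run into this when a polymer coat dims dye-labelled silica, possibly through local acidity, and makes the particles seem scarcer than they are.

In your experiment the dimming agent is the blue light, which bleaches HyPerRed despite its red emission. At around sunlight intensity, expect some two minutes of flat signal and then a decline, steeper at your higher setting, even though peroxide is increasing. You could wrongly decide that neither strain responds.

The response is the amount by which the sensor fades less than its peroxide-insensitive C199S variant. Put that variant in both backgrounds and image it at both intensities with identical timing. Divide each cell's median fluorescence by its pre-illumination value, then divide each sensor cell by the control mean for that background, intensity and time. Don't fit a bleaching curve to the active sensor, as that removes real signal. Plot the ratios beside the raw traces. If Pox1 supplies the peroxide, the deletion's ratio should rise less than the wild type's.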